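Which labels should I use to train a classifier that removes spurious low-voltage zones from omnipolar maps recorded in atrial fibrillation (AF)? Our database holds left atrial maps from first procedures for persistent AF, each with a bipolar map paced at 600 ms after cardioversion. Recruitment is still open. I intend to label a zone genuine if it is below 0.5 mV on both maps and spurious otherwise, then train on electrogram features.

Get a second reference, paced at 250 ms, before assigning any negative labels. Some atrial tissue keeps its voltage at slow rates and loses it at fast ones. Perhaps nine tenths of your "spurious" examples would be reproducible, so the classifier would learn to erase real rate-dependent abnormalities.

In new patients, map at 600 ms and then 250 ms before ablating, holding the catheter, settings, pacing site and point density constant. Require 1:1 capture and pause for falling blood pressure. Match points within 3 mm and retain your cutoff throughout.

Use three labels. Fixed zones remain low at 600 ms, functional zones are normal there but low at 250 ms, and unconfirmed zones are normal on both references. Only the last group supplies candidate negatives, and expect it to be small. Archived zones that vanished at 600 ms are indeterminate and should stay out of training.

That nine-tenths estimate rests on little evidence, so count how many return in your own recruits before planning the training set's size.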